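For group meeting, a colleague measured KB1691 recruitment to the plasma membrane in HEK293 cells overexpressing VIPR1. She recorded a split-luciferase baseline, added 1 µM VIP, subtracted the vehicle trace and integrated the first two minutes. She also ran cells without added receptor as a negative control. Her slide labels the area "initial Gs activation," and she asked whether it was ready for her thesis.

Traces like these arise from two pathways, because VIPR1 activates both Gs and Gq/11, and KB1691 responds to both. The Gq/11 contribution comes early and fades quickly, so her two-minute window is especially inflated. Neither control can expose it.

She should repeat the assay after 30 minutes with 1 µM YM-254890, keeping this Gq/11 inhibitor in the wells while reading, alongside matched DMSO wells. After normalizing to baseline and subtracting each pretreatment's own vehicle trace, she can label the response that survives inhibition as Gs activation.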